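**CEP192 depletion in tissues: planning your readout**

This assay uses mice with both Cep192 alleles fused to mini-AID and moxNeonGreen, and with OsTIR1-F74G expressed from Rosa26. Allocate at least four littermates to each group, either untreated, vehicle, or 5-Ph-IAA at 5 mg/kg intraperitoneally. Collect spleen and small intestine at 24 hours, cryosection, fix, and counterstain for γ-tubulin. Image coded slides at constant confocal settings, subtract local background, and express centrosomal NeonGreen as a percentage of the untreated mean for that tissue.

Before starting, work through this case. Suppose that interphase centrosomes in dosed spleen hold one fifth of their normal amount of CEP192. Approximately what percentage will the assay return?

The obvious reading is 20%. Every CEP192 molecule carries one fluorophore because both alleles are tagged, so background-subtracted NeonGreen should track the amount of protein at the centrosome. Locating centrosomes by γ-tubulin lets you include dim ones that you would miss in the green channel. Compare interphase cells with interphase cells, since centrosomes recruit much more CEP192 in mitosis.

What could undo this is the denominator. Untreated mice also express OsTIR1, and if it degraded the tagged protein without inducer, the reference would already be below normal and the percentage would come out too high. The loss would have to be large to matter, however. If untreated centrosomes had lost a tenth of their CEP192, you would read 20/90, or about 22%, a shift that you would be unlikely to resolve with four mice per group. To read 40%, they would need to have lost half.

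Leakage on that scale is a concern with wild-type OsTIR1 in the original degron system. The F74G variant used here has an altered binding pocket that responds to 5-Ph-IAA and gives very little degradation without it, which is the main reason for choosing it. The untreated littermates are therefore a reasonable measure of normal abundance, and the vehicle group should sit near 100%.

The obvious reading holds, and dosed spleen should return approximately 20% of the untreated mean.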